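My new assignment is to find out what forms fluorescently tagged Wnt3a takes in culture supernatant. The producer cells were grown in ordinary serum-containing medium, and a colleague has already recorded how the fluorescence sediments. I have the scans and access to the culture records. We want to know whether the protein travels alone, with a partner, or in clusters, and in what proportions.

Before assuming that serum means carrier-bound Wnt, I must check whether it was inactivated at 56 °C. That treatment impairs Wnt3a–afamin complex formation, so I would expect a diminished 7 S peak and mainly high-molecular-weight assemblies. To check, I will compare peak area fractions from cultures given the same lot unheated, heated, or heated plus purified afamin. Large assemblies carry roughly half the signal even when afamin is intact. They seem to remain active, and Wnt-binding proteins can break them up, so I will not count them as lost.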